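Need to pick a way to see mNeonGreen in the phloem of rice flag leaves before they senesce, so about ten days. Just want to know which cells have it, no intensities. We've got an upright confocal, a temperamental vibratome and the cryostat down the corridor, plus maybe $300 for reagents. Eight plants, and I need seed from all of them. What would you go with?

I'd use fresh hand sections on the confocal. They give you an answer the same day, cost almost nothing, and cross sections are the best view for identifying phloem cells. Skip ClearSee, because mNeonGreen survives fixation and clearing poorly in rice blades, even with longer fixation, so you could miss positive cells.

1. Practise on wild-type leaves, which you'll also need as your autofluorescence control.
2. Take 2 to 3 cm from the tip end of one flag leaf per plant, or from mid-blade on a spare tiller. Leaving the other tillers and all the panicles alone will protect your seed.
3. Support the piece in slit carrot or polystyrene and slice it wet with a new double-edged razor blade. Cut twenty or so and keep the thinnest, ideally 50 to 100 µm.
4. Stain for a few minutes in 0.01 to 0.1% Calcofluor White, rinse, mount in water or PBS under a coverslip, and image within the hour.
5. Excite mNeonGreen at 488 nm and collect about 505 to 545 nm, scanning Calcofluor separately at 405 nm. Use a 40x water objective if you have one, and focus 10 to 20 µm below the damaged face.

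In the large bundles, sieve elements are the wider, empty-looking cells and companion cells are the small, dense ones beside them. If you're unsure, aniline blue on a separate longitudinal section marks the sieve plates. Xylem and fibres will glow in the wild type too.

If the protein is soluble and leaks from cut cells, scrape the wet upper surface of a 4 cm segment two or three times with a razor and image it live in PBS, scraped face towards the objective.

On the first day, you can also fix a few narrow strips from each plant in 4% paraformaldehyde for an hour under vacuum, wash, and keep them in PBS in the dark at 4°C. The signal may not survive even without clearing, so check one against a fresh section and still finish the live imaging within your ten days.

If hand sections are too ragged, embed fresh strips in 5% low-melting agarose and try the vibratome at 60 to 80 µm. I'd leave the cryostat until last, because silica-rich leaves tend to shred. Spend the money on blades, fixative and stains.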